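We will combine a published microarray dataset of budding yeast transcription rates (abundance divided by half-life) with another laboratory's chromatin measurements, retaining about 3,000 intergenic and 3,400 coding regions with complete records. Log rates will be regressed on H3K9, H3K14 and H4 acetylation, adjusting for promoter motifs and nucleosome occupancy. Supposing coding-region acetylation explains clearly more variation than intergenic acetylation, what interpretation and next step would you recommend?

Dividing abundance by half-life assumes a culture at steady state, and merging datasets assumes that both describe similar cells. Exponentially growing yeast in comparable medium meets these conditions reasonably well. Platforms differ, and half-lives are particularly method-dependent, but both regressions use the same rates. Random error in those rates would weaken both fits without reversing their order. A reversal would require substantial error that specifically tracks coding-region acetylation, so dataset choice is more likely to alter the size of a clear gap than its direction.

Regional averaging also assumes that each region belongs to one gene and is represented fairly by its mean. In the compact yeast genome, intergenic regions often serve two divergent genes and contain nucleosome-depleted stretches, while H3K9 and H3K14 acetylation peaks on the first nucleosomes, which commonly overlap the coding sequence. Some coding-region signal is therefore promoter-proximal, and its average depends on gene length. This could contribute appreciably to the gap, although it mostly explains why coding regions are more informative.

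Finally, elongating polymerase brings histone turnover and modifying enzymes with it. Acetylation can thus follow transcription as well as assist it, and adjustment for motifs and occupancy cannot separate the two.

The recommended reading is that coding-region acetylation is the stronger correlate of transcription rate, without implying that it is the stronger cause or that promoter acetylation is unimportant. The next step is to fit both sets of marks jointly on the genes having both records, including gene length and separating shared promoters and, where resolution permits, the 5′ ends of coding regions. The advantage will probably persist, with much of it near the start of genes. Establishing direction would then require rapid acetyltransferase depletion with measurement of nascent transcription.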